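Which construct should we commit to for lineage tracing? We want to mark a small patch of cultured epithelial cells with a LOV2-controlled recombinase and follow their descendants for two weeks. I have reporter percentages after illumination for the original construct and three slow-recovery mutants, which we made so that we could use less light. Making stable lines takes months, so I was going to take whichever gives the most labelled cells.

A recombination reporter records every excision since the construct entered the cells, whether or not light caused it. Your top scorer could therefore keep founding false clones for the whole fortnight.

Assume that the mutants have more dark activity than the original until you see otherwise. Mutations that alter recovery, in either direction, often impair caging in a fusion. That warning rests on limited evidence and labs disagree, so test it in your cells.

Keep all four constructs in darkness for the full tracing period, alongside illuminated cultures of the same age and temperature. Measure the maximum attainable labelling as your ceiling. List the dark fraction, and separately calculate induction as (light − dark)/(ceiling − dark). Reject any construct that fails to respond or whose background would rival your marked patch.

Then compare the survivors with the original using pulses every 10 and 60 seconds at 10–50% illumination. Lower the light dose only as far as those data allow, because a fusion's lifetime may shift much less than the isolated domain's. Keeping the original is a reasonable outcome.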